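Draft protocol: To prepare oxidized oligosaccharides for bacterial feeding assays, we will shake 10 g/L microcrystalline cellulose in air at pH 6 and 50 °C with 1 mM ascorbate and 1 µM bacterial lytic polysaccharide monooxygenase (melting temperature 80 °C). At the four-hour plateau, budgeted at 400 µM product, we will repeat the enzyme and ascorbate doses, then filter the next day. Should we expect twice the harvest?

Comments: Overnight heat is the natural concern, but unfolding is unlikely 30 °C below the melting temperature.

The weaker point is that a driving ingredient gets a second full dose with no lighter treatment for comparison. Beyond an optimum, forcing a process returns less. A magnetic mill grinding frozen root, for example, can give coarser powder at its fastest setting, possibly because each stroke is cut short.

Here the forcing comes from ascorbate. At roughly one per cleavage, the budgeted product consumes only 40% of the first dose, so the second may be surplus, and doubling may overestimate your harvest.

Enough reductant and cellulose can survive four aerated hours for enzyme alone to revive this reaction. Adding ascorbate too can shrink the yield, probably through peroxide damage to the enzyme. Amend the draft as follows.

1. Confirm that a pilot's product is level at two and four hours.
2. Give separate portions nothing, 1 µM copper-loaded enzyme, 1 mM ascorbate, or both.
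3. Quantify oxidized products after 20 hours, correcting for dilution.
4. Top up the preparation with enzyme only, unless both together give more.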